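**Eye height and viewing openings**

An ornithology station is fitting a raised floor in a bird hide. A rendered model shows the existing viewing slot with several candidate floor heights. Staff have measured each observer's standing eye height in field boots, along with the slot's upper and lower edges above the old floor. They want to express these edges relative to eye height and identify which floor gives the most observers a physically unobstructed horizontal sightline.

Subtract the floor rise from each edge's height and divide by the observer's measured eye height. The sightline is clear when the lower ratio is below one and the upper ratio exceeds one. Choose the floor satisfying this for the most people.

Had observers judged the opening from the rendering, their perceived eye level would need measuring, since it can stray from the vanishing point and follow a depicted floor upward. Physical obstruction depends only on where the eyes and slot actually are, so the tape measurements suffice.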